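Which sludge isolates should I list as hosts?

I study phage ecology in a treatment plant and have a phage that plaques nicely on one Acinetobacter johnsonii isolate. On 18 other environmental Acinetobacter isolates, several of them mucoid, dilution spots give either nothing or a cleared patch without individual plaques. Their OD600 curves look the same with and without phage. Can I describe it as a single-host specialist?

Not yet, because neither assay counted progeny. In A. baumannii, phages can multiply in broth on strains where they never plaque, sometimes without slowing growth. Evidence for environmental relatives is thin, but you can check directly, using your plaquing isolate as the indicator.

Dilute each candidate's overnight culture 1:100 into 6 ml broth and add phage to roughly 10^4 PFU/ml. Run triplicates at their usual growth temperature for three days, passing 1:100 into fresh medium every day. Filter a sample before each passage and at the end, then titre it on the indicator. Also run the known host, phage in sterile broth, and every candidate without phage, since resident prophages or inhibitors could mislead you.

Two passages reduce unreplicated phage to around 1 PFU/ml, which a 5 µl spot will not detect. Persistent counts well above the sterile broth control therefore indicate replication, provided the phage-free filtrates leave the indicator untouched. Retest late or one-tube positives from your original stock to check for mutants. Where phage disappears while the known host amplifies it, report "no infection detected". Publish plate and liquid ranges separately.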